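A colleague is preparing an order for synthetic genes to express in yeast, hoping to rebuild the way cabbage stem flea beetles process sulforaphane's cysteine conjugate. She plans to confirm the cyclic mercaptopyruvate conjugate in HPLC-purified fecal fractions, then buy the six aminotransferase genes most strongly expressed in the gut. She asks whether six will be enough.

The gene family matters more than the number. Her fractions cannot establish transamination, because a 4-amino analogue that retains the cysteine nitrogen partly turns into her compound during purification. That analogue may come from oxidation, which her shortlist ignores. She should seek it in crude extract, 0.984 Da lower, against a precursor-free control, and trace any such peak with [¹³C₃,¹⁵N]cysteine conjugate, expecting a four-dalton gain. Keto acid and oxygen requirements in tissue extracts are worth testing next. Hold the order until an enzyme assay separates the routes.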